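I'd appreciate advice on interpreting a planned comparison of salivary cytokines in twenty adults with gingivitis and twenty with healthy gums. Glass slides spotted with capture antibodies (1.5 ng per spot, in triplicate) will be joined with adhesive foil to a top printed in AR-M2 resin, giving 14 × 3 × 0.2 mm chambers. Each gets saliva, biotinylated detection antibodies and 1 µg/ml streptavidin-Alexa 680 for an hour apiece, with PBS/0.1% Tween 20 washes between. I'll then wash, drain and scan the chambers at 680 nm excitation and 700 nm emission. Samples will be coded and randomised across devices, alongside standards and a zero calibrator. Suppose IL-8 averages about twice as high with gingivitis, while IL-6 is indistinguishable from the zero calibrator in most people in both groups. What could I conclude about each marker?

My first thought is that the printed top is still attached during scanning, so resin fluorescence could bury weak spots. Photocured resins can glow strongly, but their initiators and additives mainly absorb ultraviolet and blue light, and that fluorescence generally falls steeply towards the far red. At 680 nm excitation, I expect little. The spots are also on glass, and a smooth glow from above would be removed by local background subtraction, leaving only some extra noise. It would have to be bright or patchy to hide real signal, and the low standards in the same devices would reveal that. With samples randomised, it could hardly create a group difference in IL-8.

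Next I wonder whether IL-6 is simply too scarce. Each chamber holds 8.4 µl, so 10 pg/ml supplies less than 0.1 pg, only part of which is captured in an hour. Salivary IL-6 is often roughly a few to a few tens of pg/ml, which can easily be at or below the limit of a directly fluorescent array. IL-8 is usually roughly hundreds of pg/ml and is much easier to measure. So this pattern is plausible without any device fault, but it limits what the IL-6 result means.

Provided the IL-8 values fall within the standard curve and the confidence interval supports the difference, I'd conclude that salivary IL-8 is about twice as high in the gingivitis group, as an association. For IL-6, I'd report that most samples were below this assay's detection limit, giving that limit and the number detectable in each group. I couldn't conclude that IL-6 is absent or equal between groups, since a severalfold difference could lie beneath the limit. Answering that would take a high-sensitivity IL-6 assay.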